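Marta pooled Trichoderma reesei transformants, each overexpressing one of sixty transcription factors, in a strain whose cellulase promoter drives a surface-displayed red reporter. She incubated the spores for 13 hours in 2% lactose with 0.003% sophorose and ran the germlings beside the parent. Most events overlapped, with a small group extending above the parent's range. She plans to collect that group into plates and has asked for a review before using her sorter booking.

Marta should sort the germlings as planned. An early reading can mislead when a library alters glycosylation, protein degradation or metabolism. Those processes probably become limiting only after secretion has built up, so improved clones may resemble the parent at 13 hours. That is the occasion for inducing mycelium for about three days and sorting protoplasts made from it.

Her transformants carry transcription factors, however. Their effects on the cellulase promoter can show soon after induction starts, and the bright group she sees fits that expectation. Making protoplasts would cost several days and roughly two-thirds of the collected cells, with no evident benefit here.

She should set the gate against the identically treated parent, exclude clumps, and deposit the brightest germlings one per well. After they sporulate, she should grow them in flasks and measure endoglucanase near the fifth day of induction, dividing by mycelial protein. A parent with matching markers gives a fair baseline, and some randomly chosen transformants will show how much the sort helped.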